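Skimming a list of plausible cross-links, I'd conclude that a protein had survived treatment intact. Today's reading says otherwise. Purified proteins in 1% formaldehyde can aggregate within minutes, swelling the size seen by X-ray scattering, while most identified links still fit the known structure.

Sturgeon sperm offer similar false comfort. Their heads enlarge in Diff-Quik stain despite being fixed, for reasons unknown, and staining every slide alike merely gives them all the bias. The shared pattern is that internally consistent results can describe an altered specimen.

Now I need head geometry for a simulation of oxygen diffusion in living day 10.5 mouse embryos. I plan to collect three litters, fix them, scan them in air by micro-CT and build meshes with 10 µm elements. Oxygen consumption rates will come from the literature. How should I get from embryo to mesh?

Every distance in my model will have passed through a chemical treatment, and such treatments can move tissue before they hold it still. A smooth mesh would prove no more than those sensible cross-links or matching slides. Unlike the proteins and sperm, though, embryo heads get smaller. I'd shorten the diffusion paths and might miss oxygen-starved regions.

With Bouin's after formaldehyde, the linear loss can be 26–27%, where I'd have allowed 10–20%. I would have to divide lengths by about 0.735 and assume equal contraction along every axis. Formaldehyde–glutaraldehyde loses only about 2–8%, but I mustn't choose on size alone, as the 1% glutaraldehyde recipe can distort most in air.

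I'll use 4% formaldehyde with 5% glutaraldehyde overnight, and an hour of iodinated contrast. Results elsewhere conflict, so I'll photograph each embryo submerged at dissection, after fixing and after scanning. Then I'll divide mesh lengths by my own retained fraction, and check the outlines against the fresh ones before simulating.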